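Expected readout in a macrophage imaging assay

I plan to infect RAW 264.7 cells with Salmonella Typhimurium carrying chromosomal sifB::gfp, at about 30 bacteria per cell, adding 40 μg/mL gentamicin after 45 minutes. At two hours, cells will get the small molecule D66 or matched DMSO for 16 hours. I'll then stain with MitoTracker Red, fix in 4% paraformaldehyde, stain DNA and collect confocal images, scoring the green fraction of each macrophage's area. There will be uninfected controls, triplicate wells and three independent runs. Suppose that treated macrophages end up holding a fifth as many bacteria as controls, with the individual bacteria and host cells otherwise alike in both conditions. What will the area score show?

The score depends on how much of each macrophage's outline is occupied by pixels above the green threshold. Salmonella switches on the sifB promoter inside the host vacuole, so by 18 hours after infection the intracellular bacteria should be readily visible, while gentamicin suppresses extracellular growth. MitoTracker and the DNA stain help define the cells, and the uninfected wells set the background.

With a regulated reporter, one might wonder whether D66 could turn down GFP expression and make bacteria disappear from the images while they are still present. That would require treated bacteria to be dimmer, enough to fall below threshold. Here the individual bacteria are alike in both conditions, so each is equally bright and equally large, and the fivefold difference is a real difference in number. The host cells are also alike, so the area used as the denominator does not change.

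Green area should therefore follow bacterial load. The proportionality is approximate because bacteria packed closely together overlap in an image, which slightly undercounts the more heavily loaded control cells. This could narrow the measured difference somewhat, but would leave a large and obvious reduction. As a purely illustrative calculation, if green pixels cover 10% of the average control macrophage, they should cover about 2% of the average treated one, or a little more. Individual cells will vary widely, so the pattern will be clearest in the well averages across the three runs.

The area score will be markedly lower with D66, at roughly a fifth of the DMSO value, a reduction of about 80% that reflects the smaller number of intracellular bacteria.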